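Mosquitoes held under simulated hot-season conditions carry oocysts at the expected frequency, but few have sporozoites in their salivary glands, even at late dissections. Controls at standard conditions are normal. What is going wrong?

Most likely the heat is stopping oocysts from maturing and releasing healthy sporozoites. An oocyst can remain countable while producing almost nothing, so normal prevalence only shows that infection established. For P. falciparum in laboratory Anopheles gambiae, nearly all oocyst-positive females become gland-positive at moderate temperatures, but this falls steeply above about 28 °C, and most never do at a constant 30 °C. The threshold may differ for other species or daily cycles. With normal controls and negative late dissections, this may well be a real biological result.

I'd consider these causes, in order:

- Oocysts are arresting or degenerating. Look for small, vacuolated or melanised oocysts without sporozoites inside. Lowering the daily peak may prevent this, as hours at the maximum can matter more than the mean.
- Sporozoites form but die or fail to invade the glands. You would see mature or ruptured oocysts, and perhaps haemolymph sporozoites, with empty glands. Returning mosquitoes to standard conditions just before release should help.
- Infected females are dying before dissection. Oocyst-bearing survivors would become scarcer as deaths accumulate, though oocyst clearance would look similar. Record mortality daily and keep water and sugar available, since pads dry quickly in heat.
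- Sporozoites arrive early and then decline. Warmth can speed development, so add earlier dissections if you have only sampled at the usual time and later.

First, log temperature and humidity inside the cages for a few days, because the chamber may overshoot your intended programme. Then examine midguts, haemolymph and glands from the same females, about 20 per group at each time point. For falciparum, days 7, 10, 14 and 18 are sensible. Measure oocyst diameters and count sporozoites rather than just scoring positives. Gland prevalence that is still rising means delay, while a low plateau means failure. For each condition, divide that plateau by early oocyst prevalence and report this conversion separately from establishment and speed, since oocysts alone would overstate infectiousness.

For the next feed, split one batch into four groups: standard throughout, hot throughout, and a transfer in each direction around day 7. Rescue on cooling points to late or reversible damage, while no rescue suggests lasting early injury. Match humidity if you want to isolate temperature, and repeat with chambers swapped.

If microscopy is ambiguous, use qPCR on separated midguts and glands to compare parasite loads. Avoid relying on whole-mosquito assays, which cannot distinguish sporozoites trapped in oocysts from those in the glands.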